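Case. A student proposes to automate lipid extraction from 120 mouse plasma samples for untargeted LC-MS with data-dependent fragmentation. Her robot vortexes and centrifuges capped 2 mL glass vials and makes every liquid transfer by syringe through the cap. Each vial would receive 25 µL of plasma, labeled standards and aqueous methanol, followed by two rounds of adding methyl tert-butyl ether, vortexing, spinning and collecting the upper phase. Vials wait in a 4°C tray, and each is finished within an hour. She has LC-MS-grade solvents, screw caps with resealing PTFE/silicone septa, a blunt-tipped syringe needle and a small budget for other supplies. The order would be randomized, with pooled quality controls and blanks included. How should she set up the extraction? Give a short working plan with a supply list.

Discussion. The chemistry suits a robot, since MTBE puts the lipids in the upper phase and spinning sends the protein to the bottom. Oxidation should be limited within an hour at 4°C, and randomization with pooled controls handles drift. What changes from manual extraction is that the caps are pierced before the solvent is shaken against them.

A PTFE/silicone septum is inert only while its PTFE face covers the silicone. That is fine for an autosampler vial pierced just before injection. Here a blunt needle repeatedly tears the face, and vortexing can wash MTBE over exposed silicone. I think siloxane leaching is likely, though I cannot predict the amount. Blanks would reveal it, but subtraction cannot recover suppressed lipid signals or fragmentation scans spent on contaminants.

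Silicone-free PTFE septa remove that source but do not reseal. Some evaporation is tolerable because the vials are cold, the process is short and labeled standards go in first. Splashing through the hole is the more serious possibility, so keep the fill low.

I would buy thin, PTFE-only septa with matching caps for about 350 vials, covering extraction, collection and controls. The other supplies are 2 mL glass vials, labeled lipid standards, pooled plasma, and her existing needle, MTBE, methanol, water and isopropanol. She also needs access to a nitrogen dryer.

Before using study samples, run a few blanks and pooled plasma aliquots through the complete sequence with each cap type. Confirm clean piercing, no leakage and reproducible standard recovery, and look for siloxane series spaced about 74.019 Da apart. Reduce the vortex speed if liquid escapes.

For the run, combine 25 µL plasma with standards, 150 µL methanol and 100 µL water. Add 500 µL MTBE, vortex, spin and collect about 350 µL of upper phase. Repeat with 350 µL fresh MTBE and pool the collections. Dry them, redissolve in isopropanol and methanol, and cover with fresh PTFE-only septa for injection. Process all 120 this way in her randomized order, with the planned blanks and quality controls interspersed.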